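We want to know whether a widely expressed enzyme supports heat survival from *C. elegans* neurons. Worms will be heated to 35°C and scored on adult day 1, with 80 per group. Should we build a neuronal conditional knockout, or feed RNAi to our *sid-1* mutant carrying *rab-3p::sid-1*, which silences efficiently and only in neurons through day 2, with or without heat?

Letting a promoter stand for a tissue becomes risky when the experiment goes beyond the conditions in which it was checked. Other cells may then join in, and their effects get the wrong address.

For *rab-3*, intestinal expression can appear from about adult day 5, and a *rab-3p::sid-1* strain can respond to intestinal RNAi. That leaves a lifespan effect divided among neurons, intestine or both. Your experiment, however, finishes on day 1, inside the period and conditions where your strain is specific. Later expression cannot alter a result already scored. Use the RNAi strain with your normal controls, and interpret a change in heat survival as neuronal.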